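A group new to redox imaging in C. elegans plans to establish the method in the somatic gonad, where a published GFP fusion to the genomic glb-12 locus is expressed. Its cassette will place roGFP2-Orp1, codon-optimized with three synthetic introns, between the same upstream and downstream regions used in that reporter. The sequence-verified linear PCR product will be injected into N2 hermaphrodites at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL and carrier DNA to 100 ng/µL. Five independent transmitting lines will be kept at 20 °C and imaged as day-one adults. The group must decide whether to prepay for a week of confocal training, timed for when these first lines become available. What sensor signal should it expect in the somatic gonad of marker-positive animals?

A signal seems likely at first, since the same flanking regions appear in a working reporter. However, that reporter was a fusion to the genomic locus, so it also contained the native introns and coding sequence. The new cassette removes both. C. elegans introns often carry tissue-specific enhancers, and nothing stated shows that the flanks alone drive somatic gonad expression. Synthetic introns improve expression generally but would not replace such an enhancer.

Other explanations for a dark gonad are weaker. Repetitive arrays are strongly silenced in the germline, but this tissue is somatic. Sequence verification and codon optimization make a defective coding region unlikely. The sensor fluoresces in both redox states, so low peroxide would not hide it. Pharyngeal mCherry, however, shows only that the array is present in the pharynx, and mosaic loss could leave some marked animals with dark gonads.

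Five lines offer some protection against variation between arrays. Assuming each has a one-in-two chance of expressing a competent cassette, all would fail with probability 0.5⁵, or about 3%. At one in five, that becomes 0.8⁵, or about 33%. Neither figure settles the booking, because a missing enhancer would affect all five lines together.

The group should therefore plan for a substantial chance of weak or absent somatic gonad signal, even in animals with bright pharynges and perhaps sensor expression elsewhere. This is an inferred risk, and a usable signal is roughly an even bet. It should not prepay, and should book only after seeing gonadal fluorescence above that of uninjected N2 on a widefield microscope. Building a parallel cassette that retains the genomic glb-12 locus, with the sensor following an SL2 trans-splicing linker, would limit the delay if the first lines are dark.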